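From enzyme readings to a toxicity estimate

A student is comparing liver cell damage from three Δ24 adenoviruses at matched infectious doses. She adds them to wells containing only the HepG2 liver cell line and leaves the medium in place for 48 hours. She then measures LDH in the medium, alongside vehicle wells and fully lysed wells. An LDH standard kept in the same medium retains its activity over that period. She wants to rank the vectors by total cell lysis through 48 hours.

Begin with the balance for released enzyme E:

dE/dt = r(t) − kE,

where r is the release rate and k is the rate constant for loss.

In an intravenously dosed mouse, circulating enzyme is cleared. The early signal accompanying capsid-associated Kupffer cell death can therefore vanish before injury linked to viral gene expression develops. That is why mice need bleeds at about 12 and 48–72 hours.

These wells have no Kupffer cells, and their medium retains active LDH, so k is approximately zero. Integrating gives

E(48) = E(0) + all enzyme released over 48 hours.

Early release remains in the final reading, and the usual single endpoint answers her question. With comparable cell numbers and readings in the linear range, she calculates

percent lysis = 100 × (treated − vehicle) / (fully lysed − vehicle).

She then compares vectors across independent replicates by one-way ANOVA and Tukey's test. The ranking describes these cultures only. Mouse findings are mixed, so any animal follow-up should check its own early and late sampling times.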